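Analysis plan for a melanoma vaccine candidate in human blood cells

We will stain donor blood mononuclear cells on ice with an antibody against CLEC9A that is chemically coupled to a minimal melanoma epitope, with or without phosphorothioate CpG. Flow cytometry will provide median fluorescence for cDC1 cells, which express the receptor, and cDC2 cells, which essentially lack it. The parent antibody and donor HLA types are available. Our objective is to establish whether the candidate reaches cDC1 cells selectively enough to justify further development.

The decisive step will be to compete each component separately. Cells will receive 100 µg/ml unlabelled anti-CLEC9A, 15 µM free unbiotinylated epitope or 5 µM non-stimulatory phosphorothioate oligonucleotide 15 minutes ahead of staining. Combinations will expose routes that mask each other. Receptor expression alone could overstate selectivity, since a minimal epitope can bind cold dendritic cells independently, labelling receptor-negative cells and surviving receptor blockade. CpG can bind by yet another route.

Both subsets will be stained with the parent antibody, each candidate and isotype conjugates of comparable loading. An unloaded isotype would be blind to cargo binding.

The working dose will lie below saturation, as determined by titrating every reagent across approximately 0.3–120 nM. Coupling may raise the saturating concentration nearly tenfold, so 30 nM is only provisional.

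For each donor, subset and competitor, we will use median fluorescence to compute fraction blocked = (unblocked − blocked)/(unblocked − background). These fractions will not be forced to total one. We will infer peptide-mediated binding if free epitope removes most isotype-peptide staining but only part of the targeted signal on cDC1 cells.

That finding will trigger a redesign, preferably as a genetic fusion with full-length antigen, or otherwise with an extended peptide. The replacement must lose its staining under CLEC9A blockade, and its isotype counterpart must remain near background. We will check again after attaching CpG, which can bring off-target binding back.

Uptake and T-cell priming will then be compared with the matched isotype conjugate in a suitable humanised mouse model. Staining does not reliably predict either outcome.

The peptide concern comes from largely qualitative evidence for a single epitope in mice and may not apply to ours. We will therefore report each shift directly. Surface MHC class I is a plausible but untested binding partner, so analyses by HLA type will be exploratory.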